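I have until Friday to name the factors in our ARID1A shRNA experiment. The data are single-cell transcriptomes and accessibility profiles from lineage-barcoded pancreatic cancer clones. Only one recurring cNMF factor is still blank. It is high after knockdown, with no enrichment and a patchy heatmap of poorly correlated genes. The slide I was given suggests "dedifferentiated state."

That name claims these cells are alike, yet each might be derepressing something different. Writing "noise" would be equally premature. I'll correlate the top-usage cells pairwise over the leading 20 genes, then ask whether clone usage tracks median distance from the clone's PCA centroid. Factors refitted to independently permuted genes will set my expectations. If similarity is lower and the dispersion link stronger, even at matched depth within knockdowns, I'll seek confirmation in ATAC entropy. Only then will I write "axis of transcriptional variability." In another line, I'd look for this behavior without requiring matching genes.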